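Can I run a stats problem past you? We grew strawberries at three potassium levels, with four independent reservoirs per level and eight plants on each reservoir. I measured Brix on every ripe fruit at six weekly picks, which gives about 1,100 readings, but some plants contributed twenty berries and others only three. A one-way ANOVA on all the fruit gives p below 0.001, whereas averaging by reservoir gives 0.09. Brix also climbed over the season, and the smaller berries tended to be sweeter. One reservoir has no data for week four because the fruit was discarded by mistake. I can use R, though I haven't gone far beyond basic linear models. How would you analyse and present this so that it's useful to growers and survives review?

I'd base the conclusions on the twelve reservoirs, because those are what received the treatments. The fruit-level ANOVA treats related berries as independent, so 0.09 is the more defensible result. It leaves the effect uncertain rather than showing there is none.

Average to one value per reservoir per pick, giving 71 rows. With potassium and week as factors and unique reservoir IDs, load lmerTest and fit:

m <- lmer(brix ~ potassium + week + (1 | reservoir), data = d)

This handles the seasonal rise and missing pick without imputation. Use anova(m), expecting about nine denominator degrees of freedom for potassium, and emmeans for differences with 95% confidence intervals. Check the residuals and the potassium by week interaction.

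Averaging berries describes the harvested fruit, while averaging within plants first describes the typical plant. I'd use the former and check that the latter agrees. Keep berry weight for a secondary model, since potassium might raise Brix by shrinking fruit, and adjusting would hide that.

Plot weekly Brix by treatment, with individual reservoirs visible, and report berry size and yield alongside. Growers will want to know whether the interval includes a worthwhile gain. If you repeat the trial, extra reservoirs will help much more than extra berries.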